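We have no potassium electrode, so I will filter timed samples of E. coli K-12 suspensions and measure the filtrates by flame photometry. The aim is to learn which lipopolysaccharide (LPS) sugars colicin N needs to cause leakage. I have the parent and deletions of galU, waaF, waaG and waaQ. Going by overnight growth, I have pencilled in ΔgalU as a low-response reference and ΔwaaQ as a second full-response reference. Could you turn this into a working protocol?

Change the references first. Deleting galU restricts precursor supply but can leave some glucose on the LPS. With about a million LPS molecules per cell, a small remainder could serve a low colicin dose, whichever instrument measures the potassium. Expect ΔgalU to leak almost like the parent. Conversely, ΔwaaQ can be sensitive by growth yet leak more slowly.

1. Classify the genes. The waaF and waaG genes encode backbone transferases, waaQ adds a branch, and galU supplies UDP-glucose.
2. Make ΔwaaF your main negative control and the parent your full-response reference. Add ΔwaaG, which should stay flat in short runs despite partial sensitivity in growth. Treat the other two as possible responders.
3. Calculate the dose in moles as molecules per cell × cell number ÷ Avogadro's number. For 100 molecules per cell and five billion cells, add 0.83 pmol.
4. Suspend that many washed, mid-log cells in 6 ml of low-potassium assay buffer with an energy source at 37°C. Avoid high salt, since 300 mM NaCl prevents LPS binding in vitro. Allow about five minutes for potassium uptake, and add colicin a minute after the baseline stabilises.
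5. Pilot every strain for seven minutes beside an untreated suspension. Filter samples immediately, and take them often enough to resolve the initial rise.
6. Zero each time course at addition and subtract untreated drift. Divide each mutant's corrected initial slope by the parent's.
7. Classify strains from at least three independent runs. Accept a negative control only if its filtrates match those of its untreated suspension.
8. If ΔgalU responds, compare it with ΔwaaG and examine its LPS before calling glucose dispensable.

These expectations apply to colicin N in K-12 at a low dose, and the amount of residual receptor needs measuring. Your pilot will show whether they hold with filtered samples.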